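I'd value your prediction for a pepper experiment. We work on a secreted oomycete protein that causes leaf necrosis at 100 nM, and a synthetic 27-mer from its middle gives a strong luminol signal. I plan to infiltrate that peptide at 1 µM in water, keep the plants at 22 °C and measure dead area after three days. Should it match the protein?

You are using a fragment's success in one test to forecast its performance in another. Once separated from a larger molecule, a sequence may start an early response without producing the later outcome, probably because it doesn't last or adopt the right shape.

Here the luminol signal shows recognition, but you could still see little or no necrosis and mistakenly dismiss the region. This happens within a family of fungal elicitors, where segments that fail as peptides can kill as fusions. For pepper, I can only suspect it.

To find out, make exactly those 27 residues as a His-tagged maltose-binding protein (MBP) fusion and leave it uncleaved. Put peptide, fusion, identically purified MBP and full-length fusion on the same leaves at 1 µM. Score through day five, in three separate experiments. If the segment kills only when fused, use fusions for all further necrosis mapping and peptides for luminol work.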